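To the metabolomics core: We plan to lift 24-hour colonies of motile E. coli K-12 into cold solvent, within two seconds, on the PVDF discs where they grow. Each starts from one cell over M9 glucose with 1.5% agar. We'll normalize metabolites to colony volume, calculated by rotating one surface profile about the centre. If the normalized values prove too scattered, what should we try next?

Slow quenching is the first thing most people would blame, but a two-second transfer leaves little to improve. I'd look at the volume calculation, which assumes even expansion on a surface that isn't the agar itself. A support can only be relied on to restrain what touches it. Cells raised onto another material may be free to migrate, producing shapes that no single profile describes.

Your strain does move on PVDF, giving off-centre, inconsistent colonies by 24 hours. Rotating a long profile will overestimate volume and understate concentration, while a short one will do the reverse. You could mistake this geometric error for metabolic variation.

The hard agar won't stop flagellar movement on the disc, so try a ΔfliC parent next, or better, from the outset, provided that your question doesn't concern flagella. No adhesin deletions are needed to obtain symmetric, reproducible colonies. Before sending extracts, image it alongside the wild type at 24 hours, and confirm that profiles taken in several directions yield the same volume. Then use that background for all samples and controls.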